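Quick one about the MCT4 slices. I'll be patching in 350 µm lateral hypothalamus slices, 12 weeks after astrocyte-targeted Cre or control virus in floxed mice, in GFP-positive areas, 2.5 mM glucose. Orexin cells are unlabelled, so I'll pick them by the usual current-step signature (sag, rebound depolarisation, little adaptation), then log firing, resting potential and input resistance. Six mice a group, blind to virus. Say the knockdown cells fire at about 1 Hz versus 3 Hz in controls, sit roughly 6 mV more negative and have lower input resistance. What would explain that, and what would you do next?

Hyperpolarisation with lower input resistance suggests an added potassium conductance. A leaky seal would also lower resistance, but would depolarise the cell.

Accidentally including melanin-concentrating hormone neurons could mimic some of this, as they are quiet and rest more negative. However, they adapt strongly and generally lack your sag and rebound combination. Even if silent, they would have to make up about two thirds of the knockdown sample, and almost none of the controls, to turn 3 Hz into 1 Hz. That is unlikely with blind selection, particularly if you test from a common holding potential.

Cre itself also differs between groups, and prolonged expression can stress astrocytes. It would need to cause considerable dysfunction, though, and impaired potassium or glutamate clearance would tend to depolarise neurons. I consider it a less likely explanation.

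The best reading is that MCT4 loss reduces lactate supply, opening ATP-sensitive potassium channels in orexin neurons. Next, apply a few millimolar sodium lactate, matched for pH and osmolarity, and separately tolbutamide, roughly 200 µM, to both groups. Each should restore firing, potential and resistance preferentially in knockdown cells, with tolbutamide occluding lactate's effect. Add biocytin for orexin staining and confirm MCT4 loss. If lactate fails to rescue, test the Cre virus in non-floxed mice.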